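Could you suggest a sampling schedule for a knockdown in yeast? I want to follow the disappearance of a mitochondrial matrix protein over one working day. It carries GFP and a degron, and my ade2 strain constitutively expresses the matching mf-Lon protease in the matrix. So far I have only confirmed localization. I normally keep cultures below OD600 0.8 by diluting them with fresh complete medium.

Shift the cells to low adenine and count your time points from that shift. Although the protease is expressed throughout, ade2 cells show little or no target loss until adenine becomes limiting and growth slows. Your repeated dilutions would keep replenishing it, so you could sample all day and see nothing happen.

1. Grow the strain at 30°C in synthetic complete medium containing 2% glucose and 50 mg/L adenine until it reaches OD600 1.2–1.5.
2. Set aside an uninduced sample, and keep part of the culture in high adenine.
3. Wash the remainder and resuspend at about OD600 3 in synthetic medium with 1% glucose and 0–2 mg/L adenine.
4. Image hourly. Expect fading after 2–3 hours and plan to harvest near 4 hours, adjusting for your target.

Take strains lacking the protease or the degron through the same schedule. Undegraded mitochondrial GFP gets brighter after the shift, so time zero alone is an inadequate reference. Be careful with mCherry markers too, as the red vacuolar pigment appears in that channel.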